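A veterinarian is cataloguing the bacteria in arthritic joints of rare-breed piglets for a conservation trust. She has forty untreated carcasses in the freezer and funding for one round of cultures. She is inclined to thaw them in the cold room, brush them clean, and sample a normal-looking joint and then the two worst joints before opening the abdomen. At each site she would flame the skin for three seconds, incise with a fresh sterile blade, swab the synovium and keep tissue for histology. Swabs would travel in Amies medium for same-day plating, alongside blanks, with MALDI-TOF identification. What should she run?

A colony from one of these joints could represent infection, spread after death or skin flora carried in on the blade. Cold thawing and sampling before opening the abdomen limit gut contamination, while the normal-looking joint and histology help distinguish postmortem spread from disease. That comparison is imperfect, because septicaemia can seed apparently healthy joints and freezing blurs tissue detail, but substantial inflammation should remain recognisable.

Skin carry-over is harder to exclude. Three seconds of flame may singe bristles without reliably killing bacteria in follicles or on cold, damp skin, and a sterile blade stops being sterile as it passes through. Staphylococci and streptococci are both skin residents and credible causes of piglet arthritis, so MALDI-TOF cannot settle their origin. Blanks never touch the skin, and swollen joints may have dirtier, more abraded skin than the comparison joint. Contamination could therefore appear specific to lesions.

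A negative culture is equally ambiguous. It could mean that no bacteria remained, but Glaesserella parasuis survives storage poorly and needs NAD, while mycoplasmas will not be recovered on routine plates. The absence of treatment rules out antibiotic suppression, and same-day plating limits transport losses, but neither reverses freezer damage. Hardy organisms are consequently likely to be overrepresented, to an extent that culture alone cannot reveal.

She should run the planned cultures and histology, but after flaming she should reflect the skin, sear the exposed capsule with a hot spatula and enter it with a second set of sterile instruments. She should also freeze a piece of synovium from each joint in a sterile tube, which costs little and permits PCR for Glaesserella and mycoplasmas when funds allow. Until then, the trust's catalogue should be described as bacteria recoverable from frozen carcasses, with inflamed, culture-negative joints recorded as unresolved.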